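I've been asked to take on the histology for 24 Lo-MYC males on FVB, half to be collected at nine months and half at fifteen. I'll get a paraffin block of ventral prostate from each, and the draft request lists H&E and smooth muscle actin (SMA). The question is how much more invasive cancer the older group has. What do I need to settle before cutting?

My definition of invasion matters most. Cribriform prostatic intraepithelial neoplasia (PIN) in this line often has next to no SMA, usually with some basal cells still in place. If I equate a missing sheath with carcinoma, I could mistake extra PIN in older mice for extra cancer. I need to see epithelium entering stroma.

I'll cut adjacent sections for H&E, SMA (clone 1A4, 1:1000) and p63, leaving tissue for deeper levels. Benign glands will be my positive controls. With ages masked, I'll find suspicious borders on SMA, then examine each for stromal extension and flattened basal cells.

Where cells bridge the lumen and go no further, I'll write cribriform PIN, noting any complete SMA gap. Where small buds or nests reach stroma through an SMA-free area, I'll write apparent microinvasion, basal cells or not. I mustn't wait for ugly nuclei, since these foci are less atypical than PIN. I'll write unequivocal carcinoma only for infiltrating glands with no basal cells, confirmed at a deeper level. That will exclude most microinvasion.

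Could the strict category miss early cancer? Yes. Perhaps muscle thins first and basal cells go only with frank invasion, but perhaps a complete gap means invasion has begun and the basal cells are leftovers. Neither account is established, and I can't claim this scoring is proven more accurate.

If I want to drop routine p63, I'll first code lesions from several mice, including suspected microinvasion. I'll score them on H&E and SMA, treating any stromal extension as carcinoma, then rescore blind with p63, requiring basal loss too. Matching calls on each lesion would let me reserve p63 for doubtful foci. Otherwise it stays, along with both categories. A lower second count fits both accounts, so it wouldn't identify the right one.

I'm adding p63 to the request and comparing ages separately for apparent microinvasion and unequivocal carcinoma.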